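A biochemist would naturally assume that plenty of a membrane-permeant reagent will modify every copy of a transporter. For a site facing the cytoplasm, too little may get through, and modification seems to have little effect until detergent opens the membrane. In general, the dose supplied says little about the dose received.

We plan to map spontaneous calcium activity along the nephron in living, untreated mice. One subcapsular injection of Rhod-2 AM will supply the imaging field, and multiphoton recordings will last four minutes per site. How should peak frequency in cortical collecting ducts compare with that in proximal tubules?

The comparison assumes that a single application reaches unlike targets equally. Where it does not, the least accessible target seems the least active. The dye corresponds to the modifying reagent, and duct cells to the hidden site. Expect falsely quiet ducts, because this route loads proximal tubules and leaves ducts nearly unlabelled. An anion transport inhibitor does not rescue them, so access is probably limiting.

Detergent would damage living tubules, so move the point of delivery instead. Micropuncture a distal tubule or adjacent interstitium, infuse roughly 10 µM dye, and allow 30 minutes. Count peaks only in visibly loaded ducts with continuing flow. Some cells should reach about three times baseline on their own, which must not be credited to any drug tested later.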